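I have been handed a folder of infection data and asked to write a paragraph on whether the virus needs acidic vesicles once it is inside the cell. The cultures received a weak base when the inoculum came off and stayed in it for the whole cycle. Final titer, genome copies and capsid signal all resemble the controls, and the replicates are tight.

My three readouts share one dosing schedule, so they could all miss the same thing. A base that looks harmless when present throughout can inhibit strongly when introduced during rapid growth. Perhaps cells adjust, though that is unproven. I need a growth curve, then separate cultures first dosed at closely spaced times before, during and after the rise. I will harvest them together and compare each with a matched control. Only if all are unaffected, with vesicles demonstrably neutralized, will I write "dispensable." Today I can write only that this schedule left yield unchanged.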